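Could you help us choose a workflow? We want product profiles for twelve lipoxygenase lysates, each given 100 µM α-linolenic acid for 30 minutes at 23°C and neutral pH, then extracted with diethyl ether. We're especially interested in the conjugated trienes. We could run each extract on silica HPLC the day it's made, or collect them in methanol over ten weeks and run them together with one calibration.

The second workflow gives every sample a different age at measurement. Mixtures that haven't been stabilised continue to change, so older ones contain less of the original material and more of its successors. Structural biologists see this when an isolated protein dimer slips back into a monomer–dimer mixture in the fridge and no longer crystallises.

They can separate their dimer again, but your loss would be permanent. Some of the 15,16-epoxytriene formed from α-linolenic acid apparently remains after this incubation and extraction, despite its resemblance to the fleeting leukotriene A4. Simply standing in methanol turns it into a 1:1 pair of 9-methoxy-16-hydroxy isomers. Your earliest lysates could therefore seem to have a different product specificity.

Run each extract the same day. Limit acid exposure, evaporate without warming, and keep methanol contact short during reduction and esterification. If a run must slip, use about 1 mL of dry acetonitrile, under argon at −80°C. That fallback hasn't been validated, so first compare one extract before and after storage.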